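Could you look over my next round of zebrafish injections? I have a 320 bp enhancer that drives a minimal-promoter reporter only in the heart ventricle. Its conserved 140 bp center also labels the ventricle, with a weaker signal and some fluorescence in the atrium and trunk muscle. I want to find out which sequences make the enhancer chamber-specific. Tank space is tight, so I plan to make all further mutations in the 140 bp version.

Keep the 320 bp fragment as your reference, since it is the shortest one you know to be specific. The center may light the ventricle simply because it is broadly active in muscle. It could even fall silent between substituted flanks, which give it different neighbors and spacing than deletion does. I would use your tanks in this order.

1. Give priority to six constructs. Delete the left flank, the right flank and both, then replace the same stretches with unrelated DNA of equal length.
2. Score ventricle, atrium and trunk separately, and test the isolated center reversed too.
3. If deletion and replacement disagree, try a second replacement sequence and intermediate native truncations. An accidentally created repressor site is less likely if each flank's replacement silences the reporter separately. Confirm silence in several independent lines with a transgenesis marker, alongside the reference.
4. Split the center and mutate it in blocks to find activating and repressing parts. Repeat informative mutations in the 320 bp fragment.

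How often the two flank tests disagree is unknown, so let those six constructs decide for your enhancer.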